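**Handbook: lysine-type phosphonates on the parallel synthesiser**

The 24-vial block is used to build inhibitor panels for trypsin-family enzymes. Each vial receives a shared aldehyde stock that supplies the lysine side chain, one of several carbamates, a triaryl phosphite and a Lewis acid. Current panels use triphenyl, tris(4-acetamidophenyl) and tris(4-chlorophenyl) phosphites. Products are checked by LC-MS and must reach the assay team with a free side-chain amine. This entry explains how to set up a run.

1. **Use 5-azidopentanal as the shared stock.** Mono-Boc aminopentanal cyclises, and the di-Boc version condenses in at most about 5% yield, which would spoil the whole block. The azide can reach around 60–70%.
2. **Prepare it fresh.** Oxidise 5-azidopentan-1-ol with Dess-Martin periodinane in dichloromethane (4 hours, 0 °C to room temperature). The alcohol must first be washed free of inorganic azide, which forms dangerous products with dichloromethane, acid or copper. Small organic azides can also explode, so shield small batches and never distil.
3. **Assign conditions by phosphite, because one recipe may not transfer.** Triphenyl rows get catalytic copper(II) triflate in dichloromethane, and acetamidophenyl rows get boron trifluoride etherate in acetonitrile. Chlorophenyl rows are unproven, so screen them, starting with copper triflate in THF.
4. **Mix for 16 hours at room temperature.** Exclude reductants, which could trigger cycloaddition with alkynyl carbamates.
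5. **Purify, then shake with polymer-supported triphenylphosphine in THF for about 72 hours.** Include water to release the amine, and filter.
6. **Check infrared, NMR and mass spectra.** The azide must be gone and both aryl esters intact.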